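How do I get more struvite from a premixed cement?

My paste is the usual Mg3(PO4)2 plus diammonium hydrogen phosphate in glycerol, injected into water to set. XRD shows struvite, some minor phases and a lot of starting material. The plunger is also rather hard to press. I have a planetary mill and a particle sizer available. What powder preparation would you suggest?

**Best answer:** Leave most of your Mg3(PO4)2 coarse, around 13 µm, and loosen the paste by making about a quarter of it 3–4 µm fines. That costs some struvite, so add only what handling demands.

Milling the lot won't consume your leftover reactant and may worsen injection. Water has to soak in, and fines seem to obstruct it even in tiny samples, so struvite (six waters) can give way almost entirely to dittmarite (one).

Support for this is slim and doesn't cover water-mixed cements, so fit both hydrates in your own refinements.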